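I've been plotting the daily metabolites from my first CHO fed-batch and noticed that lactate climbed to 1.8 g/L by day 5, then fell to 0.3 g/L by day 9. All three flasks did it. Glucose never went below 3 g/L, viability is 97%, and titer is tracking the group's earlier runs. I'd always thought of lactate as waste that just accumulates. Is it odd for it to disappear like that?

Not at all. You've seen the lactate shift, which is common in CHO fed-batch and generally a sign of a healthy culture.

During rapid early growth, cells run glycolysis faster than their mitochondria use the resulting pyruvate, so they export the excess as lactate. As growth and glycolysis slow, often around the time glutamine runs low, they take it back up, convert it to pyruvate and burn it in the TCA cycle. Glucose doesn't have to run out for this to happen.

With three flasks agreeing, 97% viability and normal titer, there is nothing to change. You may see pH drift up a little as lactate is consumed. Note the day of the switch, because it makes a handy benchmark when you later change feeds or scale up.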